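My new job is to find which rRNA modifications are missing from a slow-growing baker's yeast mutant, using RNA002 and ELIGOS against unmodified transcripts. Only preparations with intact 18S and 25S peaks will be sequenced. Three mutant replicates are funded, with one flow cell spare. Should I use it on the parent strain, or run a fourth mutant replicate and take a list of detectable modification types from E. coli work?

Degraded RNA is the first fear with a sickly strain, but the integrity requirement deals with that. What bothers me is borrowing a sensitivity rating for a whole class of targets. If members of a class differ in visibility, such a rating errs both ways: invisible members seem to have vanished, and real changes in dismissed classes are ignored.

E. coli itself shows that this can happen. With this method its 23S m6A2030 is normally called, so a missing call suggests reduced RlmJ methylation. Yet m6A1618 is normally missed, along with the three m5C sites and m4Cm1402. The cause is unknown, and findings differ between labs.

For yeast, then, I have only a suspicion, and no means of predicting which positions are affected. I might blame slow growth on a modification that was never visible, or ignore a lost yeast m5C because the bacterial ones go unseen. Another mutant replicate would reveal neither error.

The parent gets the flow cell, with identical processing, so that I can check every site individually. I'll start from an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, then retune on known yeast sites, allowing five nucleotides either side. Anything uncalled in the parent stays undetermined. Well-covered calls that disappear in the mutant become candidates, whose error rates I'll compare before confirming them by oligonucleotide mass spectrometry.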